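A hasty reader, seeing a Borrelia mutant colonise normal mice poorly but match its parent in immunodeficient mice, would decide that the missing gene serves only to evade adaptive immunity. Yet a smaller inoculum exposes a large defect in those mice too. At the higher dose, both strains probably approach the greatest burden the host supports.

In general, a test easy enough for a weak performer cannot distinguish it from a strong one.

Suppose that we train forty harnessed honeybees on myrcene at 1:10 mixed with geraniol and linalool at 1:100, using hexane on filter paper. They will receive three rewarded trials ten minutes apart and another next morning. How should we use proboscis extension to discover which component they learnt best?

Extension, like bacterial burden, has an upper limit, and generous input can bring unequal contenders up to it. Odour concentration corresponds to the inoculum, and a weak memory to the mutant. At training concentrations, all three components can draw as many responses as the blend, probably through such a ceiling, and we would wrongly infer equal learning.

Therefore test every component at a common dilution tenfold below the weakest used in training, here 1:1000. Merely matching them at 1:100 is insufficient. Present 1:1000 first, then 1:100 and 1:10, with briefly rewarded blend trials between the unrewarded tests. Verify in other bees that each odorant can be learnt and discriminated at 1:1000, the level at which myrcene should pull ahead.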